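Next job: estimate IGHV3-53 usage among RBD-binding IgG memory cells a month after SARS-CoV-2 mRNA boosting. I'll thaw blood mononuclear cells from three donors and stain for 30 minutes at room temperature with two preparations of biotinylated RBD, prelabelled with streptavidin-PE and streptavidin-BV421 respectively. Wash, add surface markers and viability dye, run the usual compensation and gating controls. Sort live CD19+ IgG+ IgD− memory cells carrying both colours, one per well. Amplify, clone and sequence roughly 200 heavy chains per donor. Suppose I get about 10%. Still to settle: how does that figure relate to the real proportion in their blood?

If your 10% turned out wrong with clean compensation and gates, I would look first at what the two probes share. Requiring both colours removes most PE or BV421 binders, but cells recognising streptavidin or a common tag still appear double positive. They would dilute IGHV3-53 towards its background usage of a few percent. To turn a true 20% into 10%, though, more than half your sorted cells would have to be irrelevant. That is unlikely a month after boosting, when RBD-specific memory is expanded. At an illustrative 10% contamination, the true figure would be only about 11%.

The other thing those controls cannot see is selective loss of IGHV3-53 cells. Many bind the ACE2 site around K417, so heavy lysine biotinylation or a mismatched variant RBD could under-recover them. Nothing you describe points to either. A site-specifically biotinylated, vaccine-matched RBD leaves that surface available, and multivalent probes tolerate modest losses of binding. Afterwards, standard VH3 primers should recover these chains about as well as others, although you need enough V sequence to distinguish the closely related IGHV3-66.

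I would take about 10% as a fair estimate of IGHV3-53 usage among circulating IgG memory cells that bind your RBD, with no large correction in either direction. Twenty of 200 sequences gives a 95% interval of roughly 6 to 15% per donor, which probably exceeds either bias. Keep clonally related cells in the count, since you want the proportion of cells.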